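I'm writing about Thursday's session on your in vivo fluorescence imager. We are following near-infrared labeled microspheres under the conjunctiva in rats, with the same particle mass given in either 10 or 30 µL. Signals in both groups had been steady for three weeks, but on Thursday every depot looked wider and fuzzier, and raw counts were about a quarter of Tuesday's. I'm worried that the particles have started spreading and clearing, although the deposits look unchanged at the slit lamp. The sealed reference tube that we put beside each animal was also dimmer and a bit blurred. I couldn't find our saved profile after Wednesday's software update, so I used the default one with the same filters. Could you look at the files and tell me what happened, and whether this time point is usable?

This is almost certainly an imaging change, since particles spreading or clearing couldn't dim and blur a sealed tube. I don't have the files here, but my best bet is that the default profile changed both the focus and the amount of light collected. The time point is probably recoverable for total signal, but not for depot width.

Compare Tuesday's and Thursday's image metadata, starting with focus or subject height, stage position and field of view. A focal plane set for a mouse would miss a rat's eye. Defocus mostly spreads light out, so if total counts fell fourfold along with peak counts, also check exposure, f-stop, lamp power and gain. Binning changes counts per pixel, too.

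The quickest test is to image the tube at eye height under the default profile, then with Tuesday's settings entered by hand. If those restore it, save and export that profile, and reimage the rats as soon as you can. With depots this steady, a session a few days late is a good substitute. If the tube stays dim or blurred, check for a smudged window and have the focus calibration and lamp checked.

To salvage Thursday, draw regions large enough to include each whole halo, subtract background, and divide the depot's total signal by the tube's in the same image. Process the earlier sessions the same way. Calibrated units, such as radiant efficiency, help because they account for exposure, binning and aperture, though not focus.

If the ratios fall within your usual scatter, keep the point and note the settings change. If they are erratic or the signal is near background, exclude it and use the repeat. Either way, leave Thursday's widths and peak intensities out of the 10 versus 30 µL comparison, because blur distorts smaller depots proportionally more.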